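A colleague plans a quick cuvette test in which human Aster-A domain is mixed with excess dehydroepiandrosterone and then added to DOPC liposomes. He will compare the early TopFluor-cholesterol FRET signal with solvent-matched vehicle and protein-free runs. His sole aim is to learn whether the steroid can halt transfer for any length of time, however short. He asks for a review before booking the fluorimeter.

The deciding detail is that a halt of any duration meets his aim. Premixing Aster-A with this steroid produces a pause followed by rapid transfer, which misleads when initial slopes are presented as sustained inhibition. Measuring that would call for two minutes of steroid with liposomes, followed by protein.

He is making no claim about persistence, however. A trace that holds still while the vehicle trace falls answers his question, even if it later recovers. He should book the instrument and premix as planned.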